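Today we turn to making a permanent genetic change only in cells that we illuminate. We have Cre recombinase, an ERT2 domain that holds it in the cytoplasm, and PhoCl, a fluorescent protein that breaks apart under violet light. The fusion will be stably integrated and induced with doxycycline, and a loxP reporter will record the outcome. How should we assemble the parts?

Most people would put PhoCl and ERT2 on both ends for safety, but that protein can photoconvert in stable cells and recombine nothing. Imagine that each site opens independently a third of the time. Only a ninth of the enzyme escapes both tethers. The evidence is thin, and missing N-terminal Cre residues may also explain such failures.

You can address both possibilities at once. Use the whole of Cre, with its N-terminus exposed, and build Cre-PhoCl-ERT2-linker-ERT2. Why two ERT2 domains? One holds Cre poorly. Why place them together? A single cleavage then releases Cre from both.

You should still expect background, and it rises with expression. Give a 24-hour doxycycline pulse, starting near 2-10 nM in cell lines, then wash and illuminate at 405 nm without delay.

Finally, test the design in your own cells by counting reporter switching five to six days later. Subtract the untreated fraction from both the lit and unlit induced fractions, and divide the first by the second. Choose the highest ratio that leaves enough recombined cells.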